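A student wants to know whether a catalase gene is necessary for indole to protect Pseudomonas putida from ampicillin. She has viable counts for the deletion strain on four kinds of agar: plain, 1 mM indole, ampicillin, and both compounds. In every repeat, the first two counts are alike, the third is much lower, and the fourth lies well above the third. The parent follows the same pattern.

Each count equals the cells plated times their probability of forming a colony. Dividing by the matching ampicillin-free count cancels the inoculum and indole's own effect. Protection is therefore P = log10(both/indole) − log10(ampicillin/plain).

A necessary gene implies that its deletion has no positive P at any indole concentration. Because mutations can shift the protective concentration, a single zero would demand titration. A single reproducible positive value, however, contradicts necessity outright. Her denominators match and her first numerator is larger, so P is positive. She can report, without further doses, that the gene is not strictly required.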